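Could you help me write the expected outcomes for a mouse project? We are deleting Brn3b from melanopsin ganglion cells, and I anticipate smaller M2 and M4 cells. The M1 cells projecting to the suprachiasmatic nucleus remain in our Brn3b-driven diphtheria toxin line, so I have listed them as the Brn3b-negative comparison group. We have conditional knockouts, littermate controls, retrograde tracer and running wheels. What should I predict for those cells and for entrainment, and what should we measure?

Predict smaller, simpler M1 cells and weaker entrainment, and do not use these cells as an unaffected comparison. They contain some Brn3b mRNA despite surviving. The likely explanation, though it is an inference, is that a weakly active locus makes too little toxin to kill but enough Brn3b to shape the cell.

1. Establish expression first. Label the cells from the suprachiasmatic nucleus in controls, run fluorescent in situ hybridization, and subtract background from each cell's mean intensity. Check specificity in knockout retina.

2. Set the direction from the subtype ranking. Brn3b, soma size and arbor size all fall from M4 to M2 to M1. If your cells have signal, expect deletion to take them below normal M1 sizes, even though M1 already ranks last.

3. Trace cells, record their positions, and compare genotypes within matched regions. Look for larger changes where expression is higher, probably ventrally. Verify identity by stratification and markers before blaming odd cells on mislabeling.

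4. Record wheel running for three weeks on a 12:12 cycle at 100 lux, and analyze the final eight days. Expect a lower chi-square periodogram peak, earlier and more variable onsets, and a higher ratio of light-phase counts to total counts. The mice should still entrain with similar period and total activity, so a yes-or-no score would miss the deficit.

5. Count cells in both genotypes to separate shrinkage from loss.

Stratification should largely hold, and electrophysiology may not change. The evidence behind these predictions is limited, so get effect sizes from a pilot. Because your deletion reaches every melanopsin subtype, attributing the outcome to Brn3b loss in these particular cells will require deletion restricted to their projection.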